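Dear student,

Whenever two things can raise a score, a group with plenty of one will be credited with the other. In learning experiments, people choose between two options, and picking the less valuable one counts as exploring. Once the rewards are reversed, though, simply sticking with the former winner earns the same points. Creatures of habit come out looking curious. What carries over is that a mere preference for certain answers can pass for the quality being tested.

That brings me to your plan.

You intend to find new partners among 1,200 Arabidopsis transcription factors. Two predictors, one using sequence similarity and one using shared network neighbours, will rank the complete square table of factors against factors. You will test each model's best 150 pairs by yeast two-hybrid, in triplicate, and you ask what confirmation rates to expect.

Your table contains a special class of answers that may be unusually easy to get right, and favouring such a class raises a hit rate by itself. Here the habit would be pairing a factor with itself. In human maps, self-interactions are far denser than other interactions. I suspect the same of your plants, though that needs checking. If so, expect a model that favours self-pairs to confirm well, perhaps while delivering very few partners.

Compare S/N with E/[N(N−1)/2] in your training map, for N proteins, S self-interactions and E other interactions. Count the self-pairs in each list. Then mask the diagonal and training pairs before choosing your 150, and run positive and random reference pairs alongside. Test homodimers as their own set, and judge partner finding only on confirmations between different factors.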